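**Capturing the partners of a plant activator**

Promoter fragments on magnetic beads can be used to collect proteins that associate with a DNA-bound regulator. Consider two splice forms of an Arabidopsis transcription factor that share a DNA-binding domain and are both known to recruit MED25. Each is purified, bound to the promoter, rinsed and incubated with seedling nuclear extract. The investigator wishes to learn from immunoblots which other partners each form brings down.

Let MED25 recovery determine the loading. With DNA, extract, volume, timing and washes fixed, carry twofold dilutions of each form through to the final blot. Subtract the signal on factor-free beads and adopt, for each form, the least protein that recovers close to its maximum. Extend the range if an endpoint performs best.

Equal or generous loading is unreliable because additional factor can lower coactivator yield, even on rinsed, unsaturated DNA. Forms that bind DNA alike may need several-fold different amounts. The effect's generality is unsettled, so repeat the series for every new factor, template or extract.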